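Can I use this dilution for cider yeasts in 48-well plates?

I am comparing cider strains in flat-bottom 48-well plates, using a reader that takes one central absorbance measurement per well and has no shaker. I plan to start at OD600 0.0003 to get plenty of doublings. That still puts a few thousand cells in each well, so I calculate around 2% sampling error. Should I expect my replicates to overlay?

You should not count on it. Your calculation describes how many cells enter a well, but the reader also responds to where they grow. So few yeast will settle far apart and build isolated microcolonies, and the central beam will catch a different arrangement in every well. Light slipping between colonies should also lower the reading, by an amount that is not well established.

Seed enough to carpet the floor. The usual starting point in 96-well plates is a cuvette OD600 of 0.01 in 200 µL. Your wells have roughly three times the area, so about 600 µL at that density gives similar depth and coverage.

That scaling is an extrapolation, so try several densities around 0.01, with four or more wells apiece, reading every 15–30 minutes. After a day, look underneath. Use the thinnest inoculum that produces both a smooth lawn and superimposed curves. Dots mean you need more cells, heaps call for more liquid or fewer reads, and empty centers call for gentler, more complete mixing.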